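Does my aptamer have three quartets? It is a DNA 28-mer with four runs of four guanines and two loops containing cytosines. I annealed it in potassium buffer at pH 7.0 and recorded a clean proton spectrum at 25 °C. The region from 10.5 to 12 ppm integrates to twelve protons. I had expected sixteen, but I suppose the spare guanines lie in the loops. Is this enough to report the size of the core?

Best answer: Not yet, because four quartets can give that spectrum too. If loop cytosines pair and stack on an outer quartet, switching between protonated and neutral pairs can broaden all four of its iminos into the baseline near pH 7. Chilling the tube may not slow that motion enough to help.

Titrate the sample you have already folded. Record at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, without reannealing, which would change the conformer mixture. Count where the imino intensity is fullest, probably below pH 6. The number of quartets is A/(4a), where A is one conformer's total Hoogsteen imino area and a is its average resolved one-proton area. Use areas because four protons can share one peak.

If the count rises to four while the remaining fingerprint and the aromatic conformer ratios persist, a quartet was probably hidden. Confirm it through cyclic H1–H8 NOEs. A new set of peaks suggests refolding, in which case the acidic count does not apply at pH 7. The evidence for this effect is narrow and the mechanism is inferred, so let your own titration decide.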